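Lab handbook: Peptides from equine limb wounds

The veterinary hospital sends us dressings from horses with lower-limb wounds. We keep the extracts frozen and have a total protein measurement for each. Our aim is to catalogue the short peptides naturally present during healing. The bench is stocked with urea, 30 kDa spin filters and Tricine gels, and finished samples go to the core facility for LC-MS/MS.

Put RapiGest or trifluoroacetic acid (TFA) into the sample before filtering. Urea alone recovers wound peptides poorly, leaving few gel bands and fewer identifications. The additives probably loosen peptides from retained proteins or the membrane, although this explanation is untested.

1. Adjust each extract to 280 µg of protein in 100 µL, because dressing extracts vary widely in concentration. Prepare three aliquots of the first sample to compare buffers.
2. Add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, giving 6 M urea. Include 0.05% final RapiGest in one aliquot, 0.1% TFA in another and neither in the third. Evidence for these conditions is limited, so horse material needs its own check.
3. Leave for 30 minutes at room temperature to allow extraction.
4. Centrifuge through buffer-rinsed 30 kDa regenerated cellulose for 30 minutes at 10,000 g to remove large proteins. Use 14,000 g for directly collected fluid. Wash with 100 µL of matching buffer and pool the filtrates to collect residual peptides.
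5. Silver-stain a 10–20% Tricine gel carrying about 22 µL of each filtrate and 1 µL of unfiltered sample. A richer additive lane shows that extraction was limiting.
6. Acidify 80 µL with 5 µL of 10% formic acid and desalt on StageTips. Run LC-MS/MS without digestion to preserve the natural peptide ends.
7. Search with nonspecific cleavage, since many proteases made those ends. Allow methionine oxidation and deamidation, at a 1% false discovery rate.
8. Adopt the buffer giving the most unique peptides, because protein totals can conceal differences.
9. Split one preparation across two filters to assess repeatability. Matching gels can give quite different identification lists, so replicate preparations and injections before recording an absence.

Until the buffers have been compared, label any urea-only pattern as what urea alone recovered.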